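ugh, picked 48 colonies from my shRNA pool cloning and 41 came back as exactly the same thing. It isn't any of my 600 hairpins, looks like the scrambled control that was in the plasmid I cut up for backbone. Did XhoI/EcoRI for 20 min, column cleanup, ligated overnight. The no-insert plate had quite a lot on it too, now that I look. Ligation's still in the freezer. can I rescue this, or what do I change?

I'd remake the backbone. With only 7 of 48 clones possibly right, and that busy no-insert plate, parent plasmid is swamping your library.

The likeliest cause is incomplete digestion, since uncut plasmid transforms very well and singly cut plasmid simply recloses. The other is the excised scrambled hairpin ligating back in, because a column retains fragments of around 100 bp. To distinguish them, transform your backbone with and without ligase. Colonies without ligase mean uncut plasmid, and extra colonies with it mean religation.

One new prep fixes both. Digest 3 to 5 µg for three hours with about 10 units per µg each of XhoI and EcoRI-HF, dephosphorylate with rSAP, and gel purify the backbone after a long run. Your insert then needs 5' phosphates, which digested PCR product already has. Ligate at about 3:1 insert to vector, and scale up only when the no-insert plate has under a few percent as many colonies. Aim for at least 60,000 transformants, and sequence a dozen before pooling.

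The frozen ligation is rescuable if the scrambled hairpin has a restriction site absent from the vector and nearly all your designs. Heat inactivate the ligase, cut with that enzyme, clean up and electroporate. Don't use XhoI or EcoRI, which would cut the good clones too.

If background persists, switch to a parent with a large stuffer, so doubly cut backbone separates clearly.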